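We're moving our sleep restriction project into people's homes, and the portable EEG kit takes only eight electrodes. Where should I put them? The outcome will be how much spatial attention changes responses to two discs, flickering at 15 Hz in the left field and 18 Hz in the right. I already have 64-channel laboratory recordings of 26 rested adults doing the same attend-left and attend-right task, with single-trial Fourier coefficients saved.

Place them according to the attention contrast in your laboratory data. Each disc's response will probably be largest contralaterally, yet its modulation may be ipsilateral. If you wire only the strongest sites, even those from pooled conditions, you may never record your outcome. How often this happens is uncertain, so let your dense recordings decide.

1. At all 64 sites, calculate evoked power from your coefficients as |mean(F)|². Subtract ignored from attended for each person and disc.
2. Form clusters of neighbouring sites, across the midline too, whose paired t-values share a sign and pass p < .05. Sum each cluster's values.
3. Permute 2,000 times by multiplying each person's entire difference map by a random +1 or −1. Retain clusters whose absolute sums exceed the 97.5th percentile of the permuted absolute maxima, which allows for two discs.
4. View the differences alongside both condition maps, and put your electrodes well inside the surviving clusters, since their edges are uncertain.

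Fix those positions before the home recordings start. If no cluster survives, keep fuller coverage for now.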